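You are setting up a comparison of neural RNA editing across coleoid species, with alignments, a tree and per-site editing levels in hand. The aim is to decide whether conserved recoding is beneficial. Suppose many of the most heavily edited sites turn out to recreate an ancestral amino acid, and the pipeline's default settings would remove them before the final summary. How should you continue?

Keep those sites in. Their ancestry establishes that G was formerly tolerated, and discarding them as repairs can undercount adaptation.

Next, compare G substitution at recoding and synonymous edited sites. The direction is inconsistent across laboratories, so change your taxa and your ancestral editing criterion one at a time. Never use the tested descendant to call editing, as substitution destroys that evidence.

For an initial test, assume that each site just prefers A or G. Count strong (over 10%) recoding and synonymous sites, N and S, and weak (under 5%) ones, Nw and Sw. No more than NA = S × Nw/Sw should prefer A. Expect NA × RN + (N − NA) × RS substitutions, where RN and RS are nonsynonymous and synonymous A-to-G rates at similarly conserved unedited adenosines in edited genes. Flanking constraint may depress substitution, so estimate rates both within and beyond 200 bases of recoding sites. Judge any shortfall by simulation with sampling error.

Report collective support for useful editability only if the shortfall outlasts these checks and alternative trees and cutoffs. Otherwise, report which choice removes it.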